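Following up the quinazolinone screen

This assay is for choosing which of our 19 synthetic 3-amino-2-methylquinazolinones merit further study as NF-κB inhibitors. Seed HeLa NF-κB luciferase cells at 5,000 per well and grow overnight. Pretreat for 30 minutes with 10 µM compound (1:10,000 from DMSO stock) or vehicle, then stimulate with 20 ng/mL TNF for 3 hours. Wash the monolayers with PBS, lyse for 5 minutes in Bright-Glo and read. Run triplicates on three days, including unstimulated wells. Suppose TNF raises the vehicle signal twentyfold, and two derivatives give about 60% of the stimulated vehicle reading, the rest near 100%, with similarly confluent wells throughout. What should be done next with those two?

I picture one of these cells meeting 10 µM compound in only 0.01% DMSO, which it will barely notice as a solvent. Thirty minutes later TNF arrives. Within minutes IκB is degraded, NF-κB enters the nucleus, and luciferase accumulates over the following hours. With unstimulated wells at 5% of the stimulated reading, a result of 60% means about 42% less induced signal.

Could the cell simply be dying? Blocking its protective response can make TNF lethal, so the idea is reasonable. But roughly four cells in ten would have to be lost or disabled within three and a half hours. HeLa cells dying that quickly generally round up and detach, and these wells are similarly confluent. Death that becomes apparent the next day would matter for development, but is unlikely to explain this reading.

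Next the cell is washed and lysed. The brief wash cannot undo three hours of luciferase synthesis, but could compound carried inside the cell inhibit the enzyme? The cells total a few tens of nanolitres, roughly, and are diluted thousands of times into a substrate-rich reagent. It would take strong accumulation or a potent inhibitor to remove 40% of the light, so I rank that as unlikely too.

A healthy-looking cell could also be making less of every new protein. Seventeen inactive relatives argue against that being a property of the scaffold, though they cannot clear these two. That is a normal selectivity question for the next stage.

I would advance both as modest, credible hits. I would confirm identity and purity, then run a dose response from about 0.3 to 100 µM as solubility permits, expecting half inhibition somewhat above 10 µM. Alongside, I would measure viability with TNF present, spike compound into stimulated lysate, and test an unrelated inducible reporter. If they also reduce TNF-induced IL8 or NFKBIA mRNA, I would move on to IκBα degradation and p65 translocation to locate the effect.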